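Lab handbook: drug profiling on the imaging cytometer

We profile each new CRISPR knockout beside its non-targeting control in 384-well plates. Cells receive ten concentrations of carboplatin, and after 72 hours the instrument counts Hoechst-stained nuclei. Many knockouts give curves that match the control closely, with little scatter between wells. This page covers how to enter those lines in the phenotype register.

A day-three nuclear count can include cells that carboplatin has fatally damaged, hiding even severalfold resistance.

1. Enter "no difference detected at 72 hours" for now, because low scatter cannot reveal a premature readout.
2. Repeat with parallel 72-hour and 120-hour exposures in three independent experiments, giving delayed death time to appear.
3. Seed sparsely and add lower doses, since untreated cells must keep growing and IC50s usually fall.
4. Register IC50(knockout)/IC50(control) for each duration. Evidence for masking is narrow, so let each line's own comparison decide.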